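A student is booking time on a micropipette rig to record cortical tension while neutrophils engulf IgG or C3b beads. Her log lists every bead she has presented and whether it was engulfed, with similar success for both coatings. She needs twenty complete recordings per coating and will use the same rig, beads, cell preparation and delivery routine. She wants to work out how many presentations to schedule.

Each presentation succeeds with a probability p that depends on the coating and the assay conditions. From k engulfments in n presentations, p is estimated as k/n. Carrying that estimate over to suspension can overrate C3b, and such a question would require free mixing and external quenching. Here, however, pipette deliveries are predicting further pipette deliveries under identical conditions, so the logged rate applies. Since N attempts yield Np engulfments on average, she should schedule N = 20n/k for each coating, with some extra for chance and unusable recordings.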